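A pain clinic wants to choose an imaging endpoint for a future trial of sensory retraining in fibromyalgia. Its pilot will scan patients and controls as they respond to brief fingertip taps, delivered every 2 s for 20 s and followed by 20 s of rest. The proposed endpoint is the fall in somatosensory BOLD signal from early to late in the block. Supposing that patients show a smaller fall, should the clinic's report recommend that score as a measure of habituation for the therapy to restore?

The choice depends on what goes into the score.

1. Let one tap produce a response h(t). With linear summation and no habituation, ten taps produce y(t) = h(t) + h(t − 2) + … + h(t − 18).

2. Give h a positive area P and an undershoot area U. The first peak comes before much undershoot has built up, whereas the plateau approaches (P − U) divided by the 2-s spacing.

3. For illustration, use an event of 1.0 for 1 s, followed by 3 s at either −0.20 or −0.14. Convolve it with a single-gamma filter peaking at 5 s, then with the tap train. The net areas are in the ratio 0.40 to 0.58, so the second plateau is nearly half again as high, with much the same onset. Other parameters give other sizes, but the score has changed without any habituation.

4. When tapping stops, the positive responses end first and expose the summed undershoots. The pilot therefore needs three measures. Using percent change from the mean at −4, −2 and 0 s relative to block onset, average 4–6 s for the transient, 12–20 s for the sustained level and 26–30 s for the offset. Verify these windows on the pooled timecourse.

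5. Compare the groups with confidence intervals. If offsets differ, try the sustained comparison again among offset-matched participants. If that narrows the gap, check whether summed undershoot differences from isolated taps predict it before crediting undershoot.

Given similar transients, and either similar offsets or a gap that holds after matching, the report could safely say, "The difference is likely to reflect reduced habituation, at least in part." It would go too far to say that matching removed the undershoot's influence, or that the simulation shows what share of the gap it explains.

The clinic should put the score forward as a candidate habituation endpoint only if the pilot meets those conditions, and keep all three windows in the trial.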